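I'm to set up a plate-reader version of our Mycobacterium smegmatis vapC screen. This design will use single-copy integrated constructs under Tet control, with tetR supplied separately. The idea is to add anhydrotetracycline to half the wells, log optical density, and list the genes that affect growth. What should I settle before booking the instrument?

A normal induced growth curve only describes the protein level reached. On episomal pSE100, induction misses Rv3320c, which nevertheless reduces M. smegmatis transformation at least a thousandfold without TetR. That gain hasn't been established for integrated constructs, but I'll start with both assays.

I'll transform everything into TetR-free cells and divide colonies per microgram by the yield from an equal amount of empty integrating vector, checking the same DNA in uninduced TetR cells. Either positive will count as inhibition. Only two negatives will earn "negative at the expression achieved".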